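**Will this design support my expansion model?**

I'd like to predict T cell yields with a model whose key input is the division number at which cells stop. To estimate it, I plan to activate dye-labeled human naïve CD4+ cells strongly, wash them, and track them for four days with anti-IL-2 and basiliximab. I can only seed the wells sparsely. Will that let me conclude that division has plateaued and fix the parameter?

Only if enough cells survive. Blockade costs survival, and sparse late counts will leave your parameter poorly constrained.

After 42 hours of activation, include 31.6 U/mL IL-2 with your blockers (5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab). You'll retain more cells without detectably extending division.

Keep some blockers-only wells for comparison. Convert absolute live counts in each generation i to C_i = count/2^i, then calculate mean division number as Σ(i × C_i)/ΣC_i. When the conditions agree and the curve flattens, feed the supplemented plateau into your model.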